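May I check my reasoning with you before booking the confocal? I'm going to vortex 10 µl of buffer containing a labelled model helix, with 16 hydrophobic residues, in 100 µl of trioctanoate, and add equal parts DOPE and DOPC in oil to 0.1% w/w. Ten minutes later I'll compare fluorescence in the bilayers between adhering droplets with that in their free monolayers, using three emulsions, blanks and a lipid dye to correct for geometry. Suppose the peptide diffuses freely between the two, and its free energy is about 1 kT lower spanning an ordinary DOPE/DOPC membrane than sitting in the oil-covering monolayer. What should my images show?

Let's follow the peptide from the buffer to the pixel. A helix this hydrophobic may stick to the tube or aggregate, and on vortexing it will adsorb to the bare oil surface, with some perhaps entering the oil. These losses dim the image, but if the interfacial peptide exchanges freely, they leave the ratio between bilayer and monolayer largely unchanged. We just avoid bright clumps and subtract the local background.

Next the lipids arrive, the droplets adhere, and the peptide enters the contact. With a diffusion coefficient of roughly 1 to 10 µm²/s, a patch of 10 µm radius fills in seconds to about a minute, so ten minutes should do. Filling it depletes the monolayer somewhat, but we measure what remains there.

Does the peptide find an ordinary membrane when it arrives? Sixteen residues span about 2.4 nm, against a hydrocarbon core of roughly 2.7 nm. An extra nanometre of trapped oil could easily erase a 1 kT advantage. However, that degree of swelling is typical of small alkanes such as decane. Trioctanoate is bulkier and is mostly expelled as the leaflets adhere, with much of the remainder sitting among the chains. We should expect a nearly normal thickness, which might shift the number but is unlikely to reverse the preference.

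Finally we turn molecules into brightness. The contact has two leaflets and is fed by two droplets, so even an indifferent peptide would look twice as bright there. Dividing by the lipid dye removes that factor.

Your images should therefore show peptide enriched in the bilayers, with a peptide-to-lipid ratio roughly e, or 2.7, times that in the free monolayers. Taking your 1 kT to apply to each droplet's peptide population, that means about fivefold in intensity per unit area before normalising for the two leaflets.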